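In early C. elegans embryos, injected dextran accumulates in the mitotic spindle region after nuclear envelope breakdown (NEBD). Treating it as an evenly distributed reference and dividing a protein's signal by it therefore understates that protein's enrichment. This matters for proteins such as dynein, which are enriched less than twofold.

Dextrans of different sizes accumulate almost simultaneously, so changing size is unlikely to help. At least one polyethylene glycol (PEG) tracer does not accumulate, and free GFP and mNeonGreen disperse after NEBD. Polymer chemistry may explain the difference between dextran and PEG, although the attached dye could also be responsible.

This workable recipe measures enrichment without a polymer reference:

1. Subtract background and correct for photobleaching.
2. Measure mean embryo intensity in three circles, 13.6 µm across, before the egg and sperm nuclei grow.
3. Measure mean spindle intensity over time, masking any bright centrosomes (spindle poles) with circles 4.09 µm across.
4. Divide spindle intensity by the early embryo intensity.
5. Separately, compare your protein's spindle-to-cytoplasm ratio at peak intensity with the highest ratio of free GFP or mNeonGreen 2–3.5 minutes after NEBD.

If you need an injected reference, check your particular labelled tracer first. Dilute it in 1× phosphate-buffered saline and inject the gonads of worms expressing a free fluorescent protein of another colour. Wait at least three hours at 22 °C, image a few embryos through NEBD, and compare the two spindle-to-cytoplasm ratios about two to four minutes afterwards. The free protein starts concentrated in the nucleus, so let its ratio level off first.

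If the tracer settles near one and matches the free protein, keep it. If it is clearly higher, do not divide by it. If it is clearly lower, reject it too, because division would inflate enrichment. If both stay equally above one, investigate accessible volume or optics before interpreting the signal.

When dextran fails, use the recipe above or try PEG as the first replacement. It isn't established that PEG distributes like a passive protein, so it must pass the same check. To follow entry timing, also confirm that it stays outside intact nuclei.

Whether dextran accumulates in later embryos, oocytes or other species isn't established. Run the same comparison there before using it as a reference around NEBD.

Dextran remains suitable for marking injected embryos, where only its presence matters, and large dextran still tests exclusion by an intact envelope before NEBD. For spindle enrichment, default to early embryo intensity with protein controls, and use a tracer only after it passes the check.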